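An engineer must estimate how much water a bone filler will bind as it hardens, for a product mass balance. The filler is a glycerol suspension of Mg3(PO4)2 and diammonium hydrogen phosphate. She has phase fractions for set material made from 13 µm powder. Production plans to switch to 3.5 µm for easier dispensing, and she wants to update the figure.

Crystal water depends on which products form. In moles, it equals 6 × struvite + 3 × newberyite + 1 × dittmarite. Each magnesium diverted from struvite to dittmarite thus removes five waters.

Finer powder apparently hinders water entry, even into small portions, leaving conversion unchanged while dittmarite displaces nearly all the struvite. Scaling uptake with surface area therefore predicts the wrong direction.

Evidence is limited, so measure the new phase fractions and divide by molar masses before summing. To retain struvite and ease dispensing, ask production to keep three quarters coarse and use only one quarter fines, then measure that blend.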